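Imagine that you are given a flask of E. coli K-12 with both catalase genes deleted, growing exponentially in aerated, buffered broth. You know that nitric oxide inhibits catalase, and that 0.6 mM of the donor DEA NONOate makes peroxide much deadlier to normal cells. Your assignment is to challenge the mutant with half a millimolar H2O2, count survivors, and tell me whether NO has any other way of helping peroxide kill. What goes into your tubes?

Most of you will reach for 0.6 mM donor. You will see no extra killing, and you will tell me that catalase explains everything. But use 0.06 mM and the mutant does become more sensitive. There is a second route, through blocked respiration and a flavin reductase called Fre, and the dose you borrowed from normal cells misses it.

Why should more do less? Perhaps surplus NO protects cells by binding iron. Perhaps something else in the donor solution interferes. We don't know.

So make sure your peroxide alone stalls growth without killing. Then set up zero, full and one-tenth donor, with and without peroxide, and plate after 45 minutes. Multiply the fractions surviving each agent alone. If survival with both is lower than that, beyond the scatter of your replicates, you have sensitization. To check the route, knock out fre, and the low-dose effect all but disappears.

When you turn down the peroxide for this mutant, turn down the donor too. And when only the small dose sensitizes, work at the small dose.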